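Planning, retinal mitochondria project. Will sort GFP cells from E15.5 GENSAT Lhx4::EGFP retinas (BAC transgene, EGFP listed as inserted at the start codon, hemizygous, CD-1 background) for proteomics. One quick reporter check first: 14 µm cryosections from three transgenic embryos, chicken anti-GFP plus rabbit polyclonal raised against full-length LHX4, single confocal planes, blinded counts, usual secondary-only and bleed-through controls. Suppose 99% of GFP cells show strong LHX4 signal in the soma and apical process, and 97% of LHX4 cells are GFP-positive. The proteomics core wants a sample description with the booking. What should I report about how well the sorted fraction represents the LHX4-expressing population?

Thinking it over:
Those percentages would look like an almost perfect reporter, but I should think about where the signal sits. LHX4 is a homeodomain transcription factor and ought to be concentrated in nuclei. Embryonic retinal somata are mostly nucleus, so somatic staining tells me little. The apical process is different, being a thin strand of cytoplasm extending many micrometres away. Strong signal there is what I expect from soluble GFP.

Could overlapping cells explain it? A confocal plane is about a micrometre thick and a nucleus five or more across, so occasional false overlaps are possible, but they would not trace processes. Cross-reaction with LHX3 is plausible for a full-length immunogen, yet that would also be nuclear. Bleed-through and nonspecific secondary binding to tissue are covered by my controls.

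What remains is that the LHX4 channel may be reporting the transgene. The anti-rabbit secondary could recognise the chicken primary, which a secondary-only slide cannot reveal, or the rabbit serum could recognise GFP. Alternatively, the BAC might make an unexpected product containing LHX4 sequence, although insertion at the start codon should prevent that. Any of these would produce near-total agreement in both directions automatically. Endogenous LHX4 cells lacking GFP could then be too faint to count at settings chosen for the bright signal. More embryos or better blinding would not help.

Hemizygous breeding gives me roughly half non-transgenic littermates, so the test is cheap. I will stain their sections alongside transgenic ones with the same antibody mixture and imaging settings. If the process signal disappears, leaving only nuclei or nothing, it depended on the transgene and my counts are invalid. If it persists, I still need to establish that it is LHX4.

For the booking I will write “GFP-positive cells sorted from E15.5 Lhx4::EGFP retina; correspondence to endogenous LHX4 expression not yet established,” omitting both percentages. The reporter may well be faithful, but I think it more likely than not that this staining is misleading.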